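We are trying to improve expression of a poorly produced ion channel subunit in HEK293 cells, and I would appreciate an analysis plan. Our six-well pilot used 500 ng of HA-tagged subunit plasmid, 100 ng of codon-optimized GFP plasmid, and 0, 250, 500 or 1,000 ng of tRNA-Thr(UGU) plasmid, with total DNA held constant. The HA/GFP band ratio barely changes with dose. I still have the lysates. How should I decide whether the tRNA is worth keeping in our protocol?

Requantify against total protein before deciding, because your steady ratio could mean that both proteins increased together. Expect this tRNA to raise optimized GFP in HEK293 cells, although conventional decoding gives nearly all its threonine codons to a different tRNA. Equal gains disappear completely when you divide one by the other.

Start with the material you have.

1. Blot the lysates again and stain for total protein, avoiding saturation. An endogenous protein will also serve once you have shown it to be stable against that stain.
2. Calculate subunit gain = (HA/loading at a given dose) ÷ (HA/loading at 0 ng). Base your decision on this number.
3. Calculate GFP gain with the same equation. If both climb, the original ratio masked a benefit. If both are flat, GFP was an acceptable reference and these doses did not help.

Then confirm the answer with fresh cells.

4. Average several independent transfections. Equal loading does not imply equal delivery, so assay plasmid uptake if you suspect a consistent difference between mixes.
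5. Run every dose with the subunit plasmid omitted, since making a membrane protein could itself alter GFP output. Include unrelated tRNAs for specificity, using one tRNA gene per mix so that they cannot compete.
6. Rank your cells' tRNAs by sequencing, as gene number predicts supply poorly. When inspecting the two constructs, regard every threonine codon as a possible contributor, including those ending in C.
7. To interpret a gain, measure subunit and GFP transcripts against an endogenous RNA and express each protein per transcript. Movement onto heavier polysomes would support a translational effect. Judge any synonymous control by how strongly it responds, since recoding may leave a response.

Keep the lowest dose that reproducibly gives the yield you need. The GFP effect is documented only for this tRNA in this line, so measure its size here and check again if you change either.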